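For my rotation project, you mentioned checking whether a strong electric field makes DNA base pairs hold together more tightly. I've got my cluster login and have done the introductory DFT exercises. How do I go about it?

Start by calculating binding energy against field strength for the adenine-thymine and guanine-cytosine pairs, replacing the sugars with methyl groups. Use whichever package you learned, with B3LYP-D3(BJ)/def2-TZVP. Optimize the pairs and separate bases at zero field, and check that all frequencies are real. Expect binding of roughly 60 and 120 kJ/mol, respectively.

Then apply fields of 0.001, 0.002, 0.005 and 0.01 atomic units in both directions along the hydrogen bonds (0.001 is 0.514 V/nm). Begin with single points, subtracting the energies of both bases from that of the pair, all in the same field and orientation, with counterpoise correction. Zero-field bases would count their own response to the field as binding. A more negative result means tighter binding. Disable symmetry and automatic reorientation so that the field points where you intend.

Next, reoptimize the interesting cases, including the separate bases, with the orientation constrained, or they will simply rotate. Track hydrogen bond lengths and donor NH stretches, and watch for proton transfer. The bonds point in opposing directions, so some may strengthen while others weaken. Lengths may barely move as binding changes, and at these fields a stretch may shift red without tighter binding, so check both against the binding energy and trust the energy if they disagree.

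Check a few points with diffuse functions and a range-separated functional, and add implicit water if you want to discuss DNA in solution, where pairing is much weaker. A single-point plot for one pair is a good goal for your first week.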